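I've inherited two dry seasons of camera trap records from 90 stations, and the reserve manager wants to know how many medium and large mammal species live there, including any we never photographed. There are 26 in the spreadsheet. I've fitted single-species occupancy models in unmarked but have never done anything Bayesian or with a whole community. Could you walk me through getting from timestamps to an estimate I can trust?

I'd start with Chao2, which estimates unseen species without anything Bayesian. Check species names and camera clocks, fix your body size cutoff, then build a species by station table of ones and zeros for each season.

Run it through iNEXT with datatype = "incidence_raw", and report the asymptotic richness and 95% interval. Trust it more if the seasons agree and the jackknife in vegan's specpool is similar. It's a lower bound, especially for arboreal species and unsampled habitats.

If effort or habitat varies greatly, use a multispecies occupancy model in JAGS, following Kéry and Royle's Applied Hierarchical Modeling in Ecology. Make weekly detection histories with camtrapR, mark inactive weeks NA, and add about 30 all-zero species. Check that R-hat is below 1.1 and richness doesn't pile up at 56. A Beta(0.001, 1) inclusion prior curbs overestimation, but if almost nothing was missed, richness can mix slowly, keeping its R-hat high. Then check the community parameters separately and report any sticking in the richness traces.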